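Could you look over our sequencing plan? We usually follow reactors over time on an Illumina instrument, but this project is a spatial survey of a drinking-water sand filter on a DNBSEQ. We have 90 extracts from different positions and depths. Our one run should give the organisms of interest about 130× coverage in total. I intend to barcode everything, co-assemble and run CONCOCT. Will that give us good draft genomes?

I would change either the sample count or the binner. Your split leaves about 1.4× per extract, where sampling noise and pseudocounts distort the log coverages that CONCOCT clusters, whatever the instrument.

To keep CONCOCT, start with about 15 contrasting extracts at nearly 9× each. Co-assemble them, but calculate coverage separately for each.

To keep all 90, fit a multinomial mixture, as MetaGen does, which benefits from extra samples:

1. For contigs above 1 kb, count reads x_ij on contig i in sample j.
2. Initialize K groups by hierarchically clustering the fifth of contigs with the most reads, using cosine distance.
3. Compute memberships q_ik ∝ π_k ∏_j a_kj^x_ij in log space.
4. Update weights π_k ∝ Σ_i q_ik and sample proportions a_kj ∝ Σ_i q_ik x_ij. Normalize all three, iterate to convergence and assign contigs to their likeliest groups.
5. Choose K minimizing −2 log L + K(P+1) log N, for likelihood L, P samples and N contigs.

Strains and organisms that vary proportionally may still merge. Evidence for this trade-off is mixed, so first simulate your budget across 5 to 90 samples and compare binning precision and recall.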